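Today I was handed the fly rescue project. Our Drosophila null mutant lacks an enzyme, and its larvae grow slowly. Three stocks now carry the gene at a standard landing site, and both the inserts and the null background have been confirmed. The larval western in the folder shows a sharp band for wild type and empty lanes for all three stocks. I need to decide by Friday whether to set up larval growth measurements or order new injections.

An enzyme can do its job at levels too low to show on a western. That sharp control band tells me nothing about how little a larva needs, so I have no grounds yet to order injections or forecast slow growth. My tentative bet is roughly normal growth. I will keep all three stocks on their genotypes and weigh age-matched larvae beside wild type and the null in three independent rounds. I do not know this enzyme's threshold, so I will claim rescue only if the weights repeatedly approach wild type.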